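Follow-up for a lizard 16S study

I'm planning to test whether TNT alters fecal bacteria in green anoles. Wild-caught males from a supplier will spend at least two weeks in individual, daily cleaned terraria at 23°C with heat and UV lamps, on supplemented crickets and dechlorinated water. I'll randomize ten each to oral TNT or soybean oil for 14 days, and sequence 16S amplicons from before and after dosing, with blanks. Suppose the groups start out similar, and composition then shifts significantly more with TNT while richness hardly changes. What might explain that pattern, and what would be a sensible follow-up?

Let's separate the two measurements. Richness counts which taxa we detect, while composition also reflects their proportions. We can therefore get a large shift with steady richness if some residents expand and others shrink without disappearing, or if gains balance losses.

Could acclimation mislead us? Captivity and uniform food probably do alter the wild community, and it may still be drifting after two weeks. To explain our result, though, that drift would have to be greater in the TNT group. We randomized, housed animals individually and started with similar groups, and the controls measure the drift. Acclimation therefore limits how well we can generalize to wild anoles, but is unlikely to create the difference.

What might not cancel? With the same oil volume in both groups, the carrier is covered, but food offered is not necessarily food eaten. If TNT suppresses appetite or slows transit, we change both the nutrients reaching the gut and the contribution of cricket-borne bacteria. A marked drop in feeding could account for much of the shift, and is plausible at a toxic dose. That would still be an effect of TNT, but acting through the lizard, so intake and body mass help us interpret it.

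Our likeliest reading is that TNT changes the relative abundances of existing residents. It may inhibit sensitive bacteria while favouring tolerant ones, including those that reduce its nitro groups, with host effects possibly contributing. We would first identify the taxa driving the shift and use qPCR or a spike-in to distinguish real growth from the decline of their neighbours. Then we would run a dose series with pair-fed oil controls and a recovery period, alongside anaerobic fecal cultures with and without TNT, measuring aminodinitrotoluenes. Matching shifts in culture would support direct selection, while matching shifts in pair-fed controls would point to reduced feeding.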